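When things with different optima take the same test, a low score may reflect a poor match to the test.

Soil bacteria are often ranked for secretion of iron-binding compounds while feeding on succinate. Because the best carbon source varies among strains, one that excels on glucose can be discarded as a non-producer.

Real and simulated grid cells, which encode location, are compared for a doughnut-shaped activity pattern. Recordings win when the most active moments are sampled, but non-oscillating simulations win under random sampling. Both rankings hinge on one shared choice.

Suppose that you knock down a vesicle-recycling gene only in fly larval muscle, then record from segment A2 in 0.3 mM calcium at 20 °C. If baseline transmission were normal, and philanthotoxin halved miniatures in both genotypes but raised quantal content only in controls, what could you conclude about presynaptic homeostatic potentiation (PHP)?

| Compared | Shared choice | Tempting verdict |
|---|---|---|
| Strains | Carbon source | Makes nothing |
| Datasets | Sampling rule | Lacks the pattern |
| Genotypes | Calcium | Cannot induce PHP |

The last verdict may overstate the gene's role. You could conclude only that PHP fails at 0.3 mM. Such failures sometimes vanish at physiological calcium, for unknown reasons, despite a muscle site of action and a normal baseline.

To say more, voltage-clamp treated and untreated muscles of both genotypes at 1.5 mM, holding magnesium steady. Then incubate with toxin at 0.3 mM and record immediately at 1.5 mM. Full compensation would argue that induction works and expression is calcium-sensitive.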